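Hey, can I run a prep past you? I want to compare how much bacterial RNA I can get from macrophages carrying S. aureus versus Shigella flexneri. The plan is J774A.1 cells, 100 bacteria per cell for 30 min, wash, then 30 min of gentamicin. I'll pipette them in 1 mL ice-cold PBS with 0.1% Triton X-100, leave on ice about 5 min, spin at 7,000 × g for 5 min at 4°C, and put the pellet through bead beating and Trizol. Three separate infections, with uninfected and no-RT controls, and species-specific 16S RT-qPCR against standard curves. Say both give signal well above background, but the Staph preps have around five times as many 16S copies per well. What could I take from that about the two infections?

Triton dissolves the macrophage's exposed membranes easily, but Shigella is shielded by its outer membrane and Staph by its thick wall. For Triton to create a fivefold gap, it would have to release about 80% of the Shigella RNA before the spin, and five minutes at 0.1% on ice is far too mild for that. The bacteria only need to pellet with their RNA inside, so even some loss of viability wouldn't matter. Both should come down at 7,000 × g, and bead beating will open both.

So I'd take the result at face value. If it holds across your three infections, the Staph wells yield about five times as much bacterial 16S rRNA at this one-hour point, and both infections give you measurable bacterial RNA. That yield combines how many bacteria the macrophages took up and retained with how many ribosomes each contains, so it needn't mean five times as many live bacteria. If you want that comparison too, plate a little of each lysate for CFU. The prep is fine as planned.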